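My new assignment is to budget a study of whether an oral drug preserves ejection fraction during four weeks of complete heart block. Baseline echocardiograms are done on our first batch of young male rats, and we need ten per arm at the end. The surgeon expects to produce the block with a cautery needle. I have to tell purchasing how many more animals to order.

I should base the order on surface ablation with a polished, blunt 0.8 mm wire. An embedded cautery needle grips the muscle and tears free, so I would be paying for many fatal bleeds and few usable rats.

Our surgeon should simply touch the myocardium between fat pad and aorta, sparing the artery, and coagulate for 3 seconds at 25 W. Going up to 2 mm would usually cause fatal aortic hemorrhage.

Since this may not work equally well in every lab, I will run a pilot, then divide twenty by the fraction of operated rats alive and blocked at four weeks.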